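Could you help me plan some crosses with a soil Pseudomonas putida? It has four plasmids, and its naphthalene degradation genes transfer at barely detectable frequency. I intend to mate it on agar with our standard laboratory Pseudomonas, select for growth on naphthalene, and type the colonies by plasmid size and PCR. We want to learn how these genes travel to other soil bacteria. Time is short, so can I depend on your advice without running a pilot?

Crossing into one standard strain shows what that strain yields, and may leave other routes unseen. When transfer from a multi-plasmid donor is rare, different recipients can give different main products. That is established for plate matings of a Salmonella donor with IncA/C and IncX1 plasmids, but findings vary among labs, and it isn't established for your plasmids.

Grow four independent donor cultures and share each among several harmless recipients. Type colonies from every cross by plasmid size and by PCR for the degradation genes and replicons, then sort them by recipient and by culture. If the types go with culture, run more independent matings. If they go with recipient, keep the whole panel.

You can depend on the layout and typing logic now, because giving every recipient the same cultures lets you tell the two influences apart. You cannot assume that your recipients will differ, or predict which will from their species. Let the first full round be that check. Present each recipient separately, and limit your claims to those strains even if they match.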